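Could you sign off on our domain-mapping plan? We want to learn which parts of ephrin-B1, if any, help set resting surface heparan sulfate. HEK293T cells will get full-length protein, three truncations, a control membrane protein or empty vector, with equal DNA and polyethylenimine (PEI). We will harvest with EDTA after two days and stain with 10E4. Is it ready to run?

One of the things you hold constant acts on your readout. When a background treatment pushes a measurement down, differences between samples may reflect how well each withstands the push, however evenly it is applied.

PEI drives heparan sulfate proteoglycans into cells, and limited evidence suggests that ephrin-B1 counters the loss, probably by slowing it. Full-length protein could thus exceed both controls without changing resting levels, and you would be mapping the domains needed to withstand PEI.

Before running it, add untreated cells and a complete Lipofectamine set as your main comparison. Verify that empty vector with lipid stains like untreated cells, and that each construct reaches the surface similarly with both reagents. Interpret the truncations in terms of raised resting levels only if full-length protein exceeds untreated cells and the lipid controls. If it merely restores staining in PEI wells, label the map PEI-dependent.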